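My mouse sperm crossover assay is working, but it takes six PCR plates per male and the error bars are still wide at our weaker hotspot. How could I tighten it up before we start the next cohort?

Assuming you are using allele-specific PCR on sperm DNA pools, I would first put more DNA in each well. Precision depends on the crossovers counted: 25 gives a relative standard error of about 20%, and 100 about 10%. At a weak hotspot, most of your wells are probably empty.

Run one pilot plate from an existing male at one, two, four and eight times your present input. Aim for 0.5 to 1 crossover per well, or roughly 40 to 60% positive wells. The Poisson-corrected mean is minus the natural log of the negative fraction. At a frequency of 1 in 10,000, that means 5,000 to 10,000 amplifiable molecules per well, or 30 to 60 ng at 50% amplifiability. Two plates would then sample around 100 crossovers or more.

The limit is usually primer specificity or inhibition, so run matched inputs of spleen or liver DNA from the same hybrid. Choose the highest input at which those stay clean and the sperm estimate scales proportionally. If background appears, raise the annealing temperature a degree or two or dilute the primary product further. If yield flattens, repurify the DNA. For breakpoint mapping, stay nearer 0.3 crossovers per well, since mixed positives are hard to interpret.

Measure amplifiability for every preparation with 48 to 96 wells near single-molecule input, because error there passes straight into the frequency. Wide-bore tips and no vortexing help keep templates intact.

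Before sizing the cohort, compare the spread between your existing males with their counting errors. If the spread is clearly larger, extra males will help more than extra plates. I would start with five or six per group and 50 to 100 crossovers each, mix groups across plates, and treat the male as the replicate.

If background prevents larger pools, redesign the selective primers around better-discriminating variants, ideally indels. Failing that, moving to 384-well plates cuts the handling, and you can map breakpoints in just a subset of positives.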